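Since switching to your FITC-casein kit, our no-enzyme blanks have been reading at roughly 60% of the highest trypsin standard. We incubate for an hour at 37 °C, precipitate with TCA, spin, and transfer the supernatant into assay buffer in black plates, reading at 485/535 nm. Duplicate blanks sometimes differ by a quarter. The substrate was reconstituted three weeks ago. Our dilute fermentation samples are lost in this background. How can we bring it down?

The likeliest causes are degraded substrate and, given the scatter, pellet carryover.

1. Compare blanks from old and freshly reconstituted substrate, using fresh buffer. If only the old reads high, replace it, and freeze single-use aliquots at −20 °C in the dark.
2. Respin a blank's TCA supernatant. If the reading falls, you have carryover. Use fresh TCA, chill for 30 minutes, spin at 12,000 g for 10 minutes and take only the top half.
3. Compare blanks stopped at zero and 60 minutes. A rise suggests protease contamination, so replace the reagents and pipette trypsin last.

Check that the final mixture is around pH 8.5, because acid quenches fluorescein. Once blanks are low, incubate dilute samples for 3 to 24 hours, alongside matching blanks containing uninoculated medium.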